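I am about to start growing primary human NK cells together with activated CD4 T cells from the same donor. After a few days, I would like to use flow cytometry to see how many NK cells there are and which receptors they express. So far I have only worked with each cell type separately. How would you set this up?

NK cells in contact with activated CD4 T cells do not all stay CD3-negative: a fraction pick up CD3 from their neighbours, and many stain dimly for CD4. The standard CD3−CD56+ gate therefore loses roughly 5–40% of them.

Label your NK cells before combining the two, using 5 µM CFSE for 10 minutes at room temperature, followed by a wash. Keep some wells of NK cells alone. At harvest, leave out any CD3 or CD4 exclusion, and take your counts and receptor measurements from live, CFSE-positive singlets, allowing for dilution as they divide.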